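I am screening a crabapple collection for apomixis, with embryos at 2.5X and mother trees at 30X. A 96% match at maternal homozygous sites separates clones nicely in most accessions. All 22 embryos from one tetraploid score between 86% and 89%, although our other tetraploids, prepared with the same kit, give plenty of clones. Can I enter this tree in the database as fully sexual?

Not yet, because her own DNA might also score 86–89% at that depth. Certain genotypes have enough background mismatch to resemble outcrossing, however well other tetraploids behave.

Prepare one to three new libraries from her, sequence them at 2.5X, and compare them with her deep genotype. Merely downsampling hides differences between libraries. If they score like the other trees' replicates, keep 96%. If they land among her embryos, those mismatches are no evidence of pollen parents, and she needs separate fifth-percentile cutoffs. This anomaly is little studied, so confirm with seed flow cytometry.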